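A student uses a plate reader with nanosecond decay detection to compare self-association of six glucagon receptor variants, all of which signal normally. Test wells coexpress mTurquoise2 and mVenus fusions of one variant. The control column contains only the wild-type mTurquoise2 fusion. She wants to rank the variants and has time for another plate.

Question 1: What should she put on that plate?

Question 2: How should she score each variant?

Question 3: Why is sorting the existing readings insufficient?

Answer 1: Give every variant its own donor-only wells, read alongside its donor-plus-acceptor wells under identical settings.

Answer 2: She should calculate FRET efficiency as 1 − τDA/τD, dividing each variant's amplitude-weighted lifetime with acceptor by its own lifetime without acceptor.

Answer 3: A remote mutation can be accompanied by a baseline change as large as the quenching, even with signaling intact. A longer baseline conceals FRET and a shorter one mimics it, potentially reversing her ranking. How often this happens is unknown, and the added wells test her constructs directly.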